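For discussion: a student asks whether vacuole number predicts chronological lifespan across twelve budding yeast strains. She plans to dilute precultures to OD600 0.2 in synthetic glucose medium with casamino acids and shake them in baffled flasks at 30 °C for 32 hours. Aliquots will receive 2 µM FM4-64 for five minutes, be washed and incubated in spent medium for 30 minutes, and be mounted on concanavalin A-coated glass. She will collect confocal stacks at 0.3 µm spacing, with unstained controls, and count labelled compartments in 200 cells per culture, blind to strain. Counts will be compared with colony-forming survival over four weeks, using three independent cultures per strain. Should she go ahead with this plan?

The count depends on what the dye has reached when imaging starts, so I would follow it through these particular cells. FM4-64 enters the plasma membrane and passes through endosomes before reaching the vacuole. After 32 hours, the cultures will probably have exhausted their glucose, and trafficking may be much slower than in growing cells. Spent medium sensibly avoids refeeding them, but it also does nothing to speed delivery. After a brief pulse and a 30-minute chase, endosomes could be counted as small vacuoles while faint true vacuoles are missed.

That worries me because strains may differ in when they exhaust glucose and how well they sustain trafficking afterwards, and both plausibly relate to survival. Dye transport alone could therefore produce a convincing correlation with lifespan. Unstained controls would reveal autofluorescence, but not dye in the wrong compartment.

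The wash could also do more than remove dye. Vacuoles fuse within minutes in hypotonic liquid, and fresh glucose can remodel them, so the unspecified washing and mounting liquid matters. I am less concerned about concanavalin A, which binds wall mannans and is unlikely to reorganise vacuoles during brief imaging. The dye's solvent should be negligible at ordinary stock dilutions, and 0.3 µm spacing is adequate for all but the smallest lobes. Medium acidification may affect survival, but that is part of lifespan under these conditions.

I think mistaken compartment identity is a substantial risk, though I cannot tell its size in advance. I would go ahead after two adjustments. First, she should pilot a chase series across the strains at 32 hours against an independent marker such as Vph1-GFP, choosing a chase at which the labels agree, or counting with that marker if they never do. Second, she should wash and mount each sample in its own spent medium.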